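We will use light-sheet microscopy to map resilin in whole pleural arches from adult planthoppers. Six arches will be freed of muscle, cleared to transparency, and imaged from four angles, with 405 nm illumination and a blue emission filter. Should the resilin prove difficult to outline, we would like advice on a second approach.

Scattering would be most reviewers' worry, but your arches will be transparent.

Transparency does not make a wavelength exclusive, though, and substances sharing one are read as a single substance. Bacterial spores nearly devoid of dipicolinic acid can seem well stocked because other material absorbs the same ultraviolet light.

Your extra contributor is chitinous cuticle, which fluoresces blue at 405 nm. Confocal autofluorescence separates it inadequately from resilin in these arches, and I suspect a light sheet would likewise make the resilin look too extensive.

Make staining your fallback. Before clearing, soak arches overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Image resilin at 488 nm, collecting 520–580 nm, and cuticle at 405 nm, collecting 410–465 nm. These are confocal settings, so check that your outlines match wide-field ultraviolet photographs taken before staining.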